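A low glucose yield from cellulose powder is easily misread as a low cellulose content. Coarse grades can survive the standard hour of acid partly undissolved, probably because it soaks in slowly. Milling and longer swelling recover more. A measurement that requires penetration can reflect accessibility as well as amount.

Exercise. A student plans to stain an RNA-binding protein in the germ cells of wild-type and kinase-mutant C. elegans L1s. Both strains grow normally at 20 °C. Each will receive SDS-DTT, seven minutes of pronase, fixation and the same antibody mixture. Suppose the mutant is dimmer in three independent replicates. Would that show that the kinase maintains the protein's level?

Solution. Two different materials get the same time to become accessible, so the slower will tend to read low. The mutant may resemble the coarse powder, with fluorescence in place of glucose. Replication would repeat the error, and the kinase could be assigned a role it lacks.

The conclusion therefore does not follow. Strains with no known cuticle defect can take 7 minutes or 15–30, and some fail at 30; the cause is unknown. Prolonging every digest risks disintegrating fast strains. The student should examine each tube every few minutes and stop it just as fragments and single cells increase. She should then co-stain an unrelated germ cell protein that the mutation leaves unchanged, and confirm that it labels equally well in both strains before interpreting any dimness.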